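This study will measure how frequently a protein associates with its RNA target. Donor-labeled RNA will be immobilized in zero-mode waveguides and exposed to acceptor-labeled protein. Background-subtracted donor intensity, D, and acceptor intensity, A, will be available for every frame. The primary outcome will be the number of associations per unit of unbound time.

Events will require a donor decrease, because acceptor-only wandering inflates FRET and can breach a midpoint cutoff. After donor blinks and bleaching are excluded, each affected trace will receive one threshold on M = A × (D − D0)², with D0 the donor intensity without transfer.

M is practicable for S15–rRNA binding, but neither superior accuracy to manual adjustment nor wider applicability is established. We will therefore compare both scorings and include a nonbinding mutant. Agreement will favor the midpoint, while midpoint calls without donor decreases will trigger use of M.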